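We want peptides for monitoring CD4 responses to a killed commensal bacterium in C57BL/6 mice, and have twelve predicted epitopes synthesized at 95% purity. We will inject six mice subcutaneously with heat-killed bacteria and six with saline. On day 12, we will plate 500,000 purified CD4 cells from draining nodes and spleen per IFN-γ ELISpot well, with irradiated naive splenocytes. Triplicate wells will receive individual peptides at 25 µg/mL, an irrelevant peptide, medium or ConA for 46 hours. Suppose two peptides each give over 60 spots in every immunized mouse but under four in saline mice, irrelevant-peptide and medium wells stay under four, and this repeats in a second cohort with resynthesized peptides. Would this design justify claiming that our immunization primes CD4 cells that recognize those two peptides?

More than 60 spots against fewer than four, in every immunized mouse and in two cohorts, is far beyond counting noise. What else could produce that pattern besides primed cells recognizing the peptides?

A peptide preparation that stimulated cells nonspecifically should also produce spots from saline mice, and yours do not. Those mice likewise argue against preexisting immunity to the commensal, or priming during the 46 hours in culture, as the source of the response. Killed bacteria could leave cells generally activated, but then the medium and irrelevant-peptide wells from immunized mice would be positive too. The irradiated splenocytes are naive and common to both groups, so the difference travels with the purified CD4 cells. A few CD8 cells may remain after purification, but they are an unlikely source of so consistent a response, particularly to killed material presented mainly through class II.

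Peptide impurities deserve thought because T cells can be extremely sensitive. At 25 µg/mL and 95% purity, a well contains over 1 µg/mL of other material. To mislead you, however, a contaminant would have to be recognized only after immunization and turn up again with the same two peptides in a fresh synthesis. That makes accidental carryover very unlikely. Synthesis byproducts such as truncations can recur, but these are close relatives of the intended sequence, and there is little reason for bacteria to prime cells that see only a faulty copy.

The fairly high peptide concentration could reveal cells of low avidity, including ones primed by a related bacterial sequence. That would matter if you claimed to have proved which bacterial proteins prime the response, or that the response was unique to this species. Your claim requires neither, because cross-reactive cells would still have been primed by the immunization and would still recognize these peptides.

So yes, those results would justify saying, with high confidence, that your immunization primes CD4 cells that recognize the two peptides. Run the design as it stands and use them to monitor the IFN-γ response.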